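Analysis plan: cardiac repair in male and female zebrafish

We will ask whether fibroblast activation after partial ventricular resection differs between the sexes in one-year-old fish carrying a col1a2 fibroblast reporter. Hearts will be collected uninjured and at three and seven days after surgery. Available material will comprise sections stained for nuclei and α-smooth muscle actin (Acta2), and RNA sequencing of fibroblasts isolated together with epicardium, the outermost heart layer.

The primary outcomes will be reporter-positive cell counts in matched ventricular regions and expression of the activation genes postnb and fn1a/b in the epicardial/fibroblast samples. At each time, we will estimate the change from uninjured fish of the same sex, then compare those changes between sexes. Each heart or independent RNA pool will be one replicate.

These outcomes were chosen because both increase after resection in adult zebrafish, whereas acta2 RNA in that population and non-vascular Acta2-positive counts do not. An Acta2 comparison could therefore make the sexes look alike simply by missing the response in both.

As a secondary analysis, we will score Acta2 and reporter overlap in a few uninjured and day-seven hearts, examining approximately 650 lower-ventricle cells apiece. Vessel walls will serve only as the positive staining control. Double-positive counts will become an additional activation measure only if Acta2 rises chiefly within labelled fibroblasts. Stained cells that cannot be assessed for the reporter will be recorded as being of undetermined identity. Conclusions about sex differences will be drawn from the two primary outcomes.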